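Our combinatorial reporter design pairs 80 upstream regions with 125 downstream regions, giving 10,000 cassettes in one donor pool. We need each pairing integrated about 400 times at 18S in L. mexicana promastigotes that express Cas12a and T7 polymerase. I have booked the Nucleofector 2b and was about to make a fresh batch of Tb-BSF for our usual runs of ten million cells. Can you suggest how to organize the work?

Use the Lonza Basic Parasite Nucleofector kit for the pulse. With Cas12a cutting, it converts approximately 1% of cells, whereas Tb-BSF gives about 20-fold fewer and would demand hundreds of your usual runs. Four densely loaded kit cuvettes should supply your four million integrants. Fill each with 10⁸ cells in 100 µL of reagent plus 20 µL holding 10 µg apiece of linearized donor and crRNA template, then apply X-001 once. This yield is not widely replicated, so test one cuvette by limiting dilution and adjust the number.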